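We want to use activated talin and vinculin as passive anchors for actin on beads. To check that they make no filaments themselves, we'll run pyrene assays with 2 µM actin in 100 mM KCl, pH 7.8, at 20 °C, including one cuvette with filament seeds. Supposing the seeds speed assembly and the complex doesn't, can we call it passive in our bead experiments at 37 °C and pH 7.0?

Dead actin would be the usual worry, but a response to seeds rules that out.

Your test, however, shares only one of three conditions with the setting it is meant to predict. When conditions pull in opposite directions, copying just the unfavourable one can hide an activity. Here salt screens electrostatic binding, while the missing warmth and lower pH favour assembly, probably supplying more nuclei to stabilise. You could certify an anchor that goes on to make filaments on your beads.

Talin-vinculin nucleation is undetectable by 75 mM KCl at 20 °C and pH 7.8, yet strong in 100 mM at 37 °C and pH 7.0. Run your test under that second set of conditions, adjusting the pH warm, and expect stimulation. Since seeds verify only the actin, also check the complex at 25 mM KCl, pH 7.8 and 20 °C, where an active preparation nucleates strongly.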